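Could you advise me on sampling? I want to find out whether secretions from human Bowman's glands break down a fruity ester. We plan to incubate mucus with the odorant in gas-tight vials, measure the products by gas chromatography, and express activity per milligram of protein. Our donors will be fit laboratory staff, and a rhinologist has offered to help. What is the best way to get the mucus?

Most people would fret about the ester evaporating, but your sealed vials deal with that.

I'd think harder about assigning an activity to one tissue when its neighbours shed protein into the same space. Their protein lowers the apparent specific activity, and their enzymes may get credited to the wrong source.

Your rhinologist could place a sponge neatly in the olfactory cleft and still retrieve what is probably mainly respiratory mucus. A real gland activity might then look negligible.

Start with a head-down lavage, which is about ten times richer than cleft sponge fluid in the gland marker LCN15, relative to protein. Put 1 mL of saline at 37°C into one nostril of a donor kneeling with forehead on the floor. After a minute, have them stand, catch the outflow and snap-freeze it.

The evidence covers only that marker, so pilot a cleft sponge in the opposite nostril, and take a ten-minute respiratory sponge too. Measure LCN15 and ester breakdown per unit protein in all three. A gland-derived activity should rise with the marker. Choose by enrichment over respiratory mucus, regardless of protein yield.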